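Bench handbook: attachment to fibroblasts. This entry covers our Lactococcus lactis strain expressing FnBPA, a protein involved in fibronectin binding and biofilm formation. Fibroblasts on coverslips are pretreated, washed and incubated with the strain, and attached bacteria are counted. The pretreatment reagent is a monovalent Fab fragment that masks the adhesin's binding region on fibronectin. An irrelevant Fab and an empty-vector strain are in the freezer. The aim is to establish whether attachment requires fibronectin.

An adherence count includes every retained bacterium, whether it holds on to the host or to the blocking reagent. When that reagent is a self-associating piece of the adhesin, it may recruit bacteria and conceal inhibition. Our Fab contains no part of FnBPA, so that route is absent and a standard blocking assay is appropriate.

1. Divide each cell preparation among buffer, blocking Fab and irrelevant Fab. Match the Fab molarities so that nonspecific protein effects are comparable.
2. Pretreat over a concentration series and wash. A single low dose might leave fibronectin uncovered.
3. Add equal bacterial inocula for one hour at 37 °C, then rinse. Include the empty-vector strain to establish background.
4. Count at least ten cells per condition on coded coverslips from three independent preparations, to limit bias and capture variation.
5. Calculate 100 × treated mean / buffer mean within each preparation, because baselines differ.
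6. Read a fall specific to the blocking Fab as evidence of fibronectin use. If nothing changes, verify Fab activity before drawing a conclusion.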